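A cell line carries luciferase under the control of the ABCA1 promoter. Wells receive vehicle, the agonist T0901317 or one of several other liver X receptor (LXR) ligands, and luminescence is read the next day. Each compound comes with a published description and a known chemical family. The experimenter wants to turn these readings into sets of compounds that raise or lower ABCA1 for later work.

The usual approach pools compounds by published label or scaffold, which can average opposite effects. To see why, follow the signal back to its source.

Light reflects transcription, which depends on the coregulators that ligand-bound LXR gathers. Close analogues can favour different complexes. Thus BE1218 can partially activate an astrocytoma ABCA1 reporter while its relatives GSK2033 and SR9238 suppress it, although all have been called inverse agonists. The BE1218 evidence is limited and conflicts with earlier reports, so measure direction in your own cells and medium.

Vehicle wells already transcribe ABCA1. Subtracting their signal, V, from the compound signal, C, therefore gives direction. Dividing by the span up to the T0901317 maximum, T, gives scale:

Response = 100 × (C − V)/(T − V).

Run concentration-response curves, starting at or below 1 µM. Plateaus near 100 indicate full agonists, lower positive plateaus partial agonists, and negative values suppressors. Group by the response at your working concentration, leaving differences within replicate error unranked. Recruitment of the coactivator SRC1 to LXRβ supports an assignment, but efficacy must come from cells.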